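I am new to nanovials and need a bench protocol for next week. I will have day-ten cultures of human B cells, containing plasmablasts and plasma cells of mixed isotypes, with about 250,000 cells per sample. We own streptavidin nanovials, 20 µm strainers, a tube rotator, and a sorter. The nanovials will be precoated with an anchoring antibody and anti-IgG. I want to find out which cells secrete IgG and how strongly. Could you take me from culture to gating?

The step that matters most is adding soluble anti-IgG before cells and nanovials meet. Simply working on ice leaves some secretion going, and that antibody spreads through the tube and permanently marks nanovials holding non-secretors.

1. Run the culture over a density gradient to discard dead cells and debris. Wash and chill what you recover.
2. Take up 250,000 cells in 50 µL and add about 1.4 µg of anti-IgG in 5 µL, for 25 µg/mL. It should be unconjugated, because biotin could fasten it to the nanovials.
3. Transfer this mixture, unwashed, onto about 350,000 concentrated nanovials. Pipette through the whole pellet for 30 seconds on ice.
4. Top up with 1 mL of cold medium lacking biotin, and let it stand on ice for an hour.
5. Catch the nanovials on the strainer and pass two 1 mL portions of cold buffer over them. This clears loose cells and the blocker, which would otherwise intercept the IgG you want to measure.
6. Turn the strainer over and flush with 2 mL into a tube precoated with buffer. Centrifuge for five minutes at 300 × g and 4 °C.
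7. Resuspend in warm medium without blocker and rotate at 10 rpm and 37 °C for 30 minutes. Longer collection can saturate the nanovials and compress the range, so extend it only if a time course shows that your cells are slow.
8. Return to ice and stain for captured IgG, surface IgM, and surface IgA.

Nanovials with IgM or IgA cells are your internal negatives. These and the empty nanovials should be close to nanovials that never saw cells. You can gate at the negatives' 90th percentile, remembering that 10% of them will pass.

The blocker dose rests on little evidence, so include a tube without it on your first run. Blocking should reduce background and leave the strong secretors bright.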